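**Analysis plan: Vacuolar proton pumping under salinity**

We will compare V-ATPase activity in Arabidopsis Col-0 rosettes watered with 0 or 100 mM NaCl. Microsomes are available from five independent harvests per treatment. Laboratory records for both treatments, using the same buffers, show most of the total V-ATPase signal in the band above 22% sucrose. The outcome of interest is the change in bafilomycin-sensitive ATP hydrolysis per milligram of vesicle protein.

We will collect tonoplast above the standard 22% sucrose step. That cut loses material when tonoplast is unusually dense, as in Salicornia bigelovii shoots, and an uncharacterized succulent halophyte would warrant a continuous gradient first. Here, existing records place most of the marker in the light band under both treatments, so recalibration is unnecessary.

For each harvest, we will subtract activity with bafilomycin from activity without it and divide by protein. We will report the treatment difference with a 95% confidence interval, treating harvests as replicates.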